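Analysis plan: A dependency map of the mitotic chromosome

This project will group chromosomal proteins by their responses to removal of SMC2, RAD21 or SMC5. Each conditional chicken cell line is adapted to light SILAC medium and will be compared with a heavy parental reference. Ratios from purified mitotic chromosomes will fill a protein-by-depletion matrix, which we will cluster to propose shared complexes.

Most people would mix equal cell numbers, purify once, and normalize each column to a histone. However, condensin depletion appears to make chromosomes fragile, cutting their recovery by about half even in a shared tube. Unrelated proteins would then cluster as condensin-dependent. Histone scaling may not fix this, since background that ignores chromosome yield could be lifted into a false enriched cluster. The essential measure is to purify separately and mix by DNA.

1. Choose depletion times that leave about 80% of cells mitotic, accepting partial depletion if necessary, because lower indices introduce nuclei.
2. Pilot DNA yield per mitotic cell and micrococcal nuclease ladders for each line. Reduced yield with normal spacing indicates poor recovery. Early mixing is reasonable where yields match, as expected for SMC5.
3. For the remaining lines, isolate mutant and reference chromosomes separately under identical conditions. Grow extra mutant cells and pool about three preparations per condition.
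4. Determine each pool's DNA concentration c with PicoGreen, within its linear range and before adding SDS sample buffer.
5. Set a mass m that the smaller pool can provide, combine volume m/c from each, and process them together thereafter.
6. Inspect the raw light/heavy ratios, R. All core histones should be near one. Otherwise, repeat the DNA assay and consider a real change before adopting H4 as the reference.
7. Enter log2(R_protein/R_H4) in the matrix, and verify that partners of each depleted subunit drop selectively.
8. Repeat with independent pools, because isolation errors are no longer shared. Cluster the profiles, trusting small shifts only when they recur.

Fragility has been inferred in one cell line and has not been measured directly, so the pilots govern each choice. The map also describes only chromosomes that survive isolation. We will confirm its key dependencies by microscopy of intact cells.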